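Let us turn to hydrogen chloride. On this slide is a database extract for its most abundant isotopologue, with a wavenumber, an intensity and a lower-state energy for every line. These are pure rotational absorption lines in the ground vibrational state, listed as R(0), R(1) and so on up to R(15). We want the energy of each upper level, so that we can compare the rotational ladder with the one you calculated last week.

Ordinarily we file E″ + ν under the upper J implied by the branch, which goes wrong if a database has mixed up P, Q and R on otherwise correct lines. In a vibrational band, we would first check identities against the parent list. But pure rotational absorption in this molecule always raises J by one. R is the only possible letter, and every entry has it. So go straight ahead: add each wavenumber to its lower energy, assign the sum to J″ + 1, and compare it with your ladder.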